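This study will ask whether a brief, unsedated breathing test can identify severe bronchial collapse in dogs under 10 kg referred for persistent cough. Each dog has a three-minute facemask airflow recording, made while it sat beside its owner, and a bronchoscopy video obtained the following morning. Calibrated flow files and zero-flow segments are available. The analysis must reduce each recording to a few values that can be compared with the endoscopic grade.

Scoring loops for scooping could label severely affected dogs as normal. Their rapid initial emptying can be followed by prolonged, faint outflow that barely registers on a volume axis. Both primary outcomes will therefore be based on time.

After checking the baseline, we will select five to ten regular breaths, ending each expiration at the next sustained inspiration. From flow-time plots, we will calculate the proportion of expiratory time (Te) remaining after flow falls from its peak to below 25% of that peak. From plots of unexhaled volume V(t), we will calculate 100 × ∫V(t)dt / (tidal volume × Te) over expiration. A raised ratio of peak expiratory to peak inspiratory flow will be supportive, and loops will be secondary.

Dogs will be flagged for a median proportion above 0.14 or a median area of 31% or less. We will review traces for repeatability, leaks, resting pauses and borderline or discordant values. Because these thresholds lack independent validation, we will test them against blinded bronchoscopy grades. Unflagged dogs will not be presumed free of collapse.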